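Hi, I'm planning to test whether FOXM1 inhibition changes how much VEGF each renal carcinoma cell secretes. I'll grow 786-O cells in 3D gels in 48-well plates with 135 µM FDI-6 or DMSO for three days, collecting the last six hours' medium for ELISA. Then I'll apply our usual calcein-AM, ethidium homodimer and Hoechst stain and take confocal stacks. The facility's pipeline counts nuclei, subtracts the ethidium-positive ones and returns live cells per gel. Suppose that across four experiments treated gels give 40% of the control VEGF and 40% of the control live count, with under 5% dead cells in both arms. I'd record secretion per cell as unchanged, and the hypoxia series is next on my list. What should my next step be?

Forty percent of the VEGF divided by forty percent of the cells gives unchanged secretion, which would send you on to hypoxia. Before accepting that, look at what each number measures.

The VEGF comes from the last six hours, so an endpoint count is reasonably matched to it. Leakage from dying cells should contribute little with under 5% dead. The gel may retain some VEGF, but identical gels should retain similar fractions. None of these worries me much.

The denominator is less secure, because the pipeline counts nuclei and calls them cells. That works if both arms have the same number of nuclei per cell. But FOXM1 drives genes needed for mitosis and cytokinesis, and three days of inhibition could leave living cells with two nuclei or several nuclear fragments. These would exclude ethidium, and each could be scored as a live cell. Four experiments would simply repeat the bias.

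Is that likely enough to matter? The drug might just arrest cells before mitosis, leaving your count sound. Still, a much smaller population with little death fits disturbed division too. If half the treated cells had two nuclei, your 40% would represent about 27% as many cells, and secretion per cell would be up by half. Precipitate from such a high dose might also be counted if it fluoresces, although it should look quite different from a nucleus inside a cell. Fortunately, your calcein channel will already show the cell bodies.

Your next step should be to reopen those stacks and count nuclei per calcein-filled cell by hand, blinded, in about a hundred clearly outlined cells per arm from each experiment. Divide each pipeline count by its average and recalculate secretion before recording a result or starting hypoxia. Multinucleation is only a risk I have reasoned out, but I am confident it is plausible enough to deserve an afternoon with existing images.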